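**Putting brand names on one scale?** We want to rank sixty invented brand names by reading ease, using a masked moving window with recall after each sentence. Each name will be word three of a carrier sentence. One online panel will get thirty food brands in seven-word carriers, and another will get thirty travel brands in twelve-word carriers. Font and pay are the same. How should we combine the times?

**Accepted answer.** You would be pooling measurements taken in surroundings of unequal size. Wherever people control their own pace, the amount they see ahead may affect the time they give each piece, so a score can reflect its surroundings as much as the item.

Putting every name third doesn't protect you, because the remaining words are already visible as a mask. The travel names are likely to look easier than they are and crowd the top of your ranking.

I take that direction from how this task behaves: the same words can be read roughly 25% faster in longer sentences, even with constant recall testing. Whether previewing the mask causes it remains open.

Don't apply that percentage as a correction, since it is only a starting estimate. Centring each reader's times won't rescue you either, as it also erases real differences between the two sets of names. Write neutral twelve-word carriers for all sixty, keep the name third, rotate names through carriers, and distribute both categories randomly across readers. Use one mix of recall probes, then rank the names from a mixed model of log times.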